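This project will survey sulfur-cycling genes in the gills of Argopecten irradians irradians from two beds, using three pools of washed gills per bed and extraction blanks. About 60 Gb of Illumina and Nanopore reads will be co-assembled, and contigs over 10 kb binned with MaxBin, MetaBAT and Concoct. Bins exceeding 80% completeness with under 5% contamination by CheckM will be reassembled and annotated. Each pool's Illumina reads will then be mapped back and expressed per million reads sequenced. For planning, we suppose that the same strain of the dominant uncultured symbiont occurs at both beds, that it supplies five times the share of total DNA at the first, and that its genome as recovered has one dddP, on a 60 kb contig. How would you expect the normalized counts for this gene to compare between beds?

I'll follow one copy of dddP from gill to count. Washing removes loosely attached bacteria, and extraction may favour some cells over others, but the fivefold difference is stated as a share of total DNA, so I needn't apply those losses again. The gene is then fragmented, amplified if the library requires it, and sequenced. With the same strain at both beds, its length and GC bias are the same and should cancel in the ratio. Most reads will probably be scallop, but they stay in the denominator, so dividing by all reads sequenced preserves the symbiont's share.

At assembly and binning, I wonder whether the contig could belong to another gill organism. Its counts would then follow that organism, and CheckM could miss the mistake if the contig carried no marker genes. However, 60 kb gives a strong composition signal, and six pools spanning a fivefold abundance difference give a useful coverage signal. A stray contig would generally need to resemble the dominant symbiont in both composition and depth, with Nanopore reads providing a further check on its joins. That is unlikely, and a contig misbinned because it tracked the symbiont's coverage would give much the same ratio anyway.

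At mapping, reads could be lost to another dddP, or gained from one. Homologues would have to be very similar in nucleotide sequence and comparably abundant to shift the result much, and nothing here suggests that. Mapping against the whole assembly lets them find their own contigs.

I therefore expect normalized dddP counts to be about five times higher at the first bed, in step with the rest of the symbiont's genome. That reflects more symbiont DNA, with the same single copy per genome, and does not by itself show greater expression or DMSP cleavage.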